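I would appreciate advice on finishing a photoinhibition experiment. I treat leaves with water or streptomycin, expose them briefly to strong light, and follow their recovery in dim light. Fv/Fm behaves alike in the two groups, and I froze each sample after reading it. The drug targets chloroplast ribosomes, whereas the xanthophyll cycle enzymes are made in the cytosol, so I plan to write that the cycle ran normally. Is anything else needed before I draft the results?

Run the frozen samples through HPLC before writing that sentence. Streptomycin can delay the conversion of zeaxanthin back to violaxanthin while Fv/Fm looks just like the control. Making the epoxidase in the cytosol does not shield it from indirect effects, and it may respond to stalled photosystem II repair before extra damage is visible.

1. Quantify violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) in both groups before exposure, immediately afterwards, and through four hours of recovery.
2. Express each sample as a de-epoxidation percentage, 100 × (Z + 0.5A)/(V + A + Z).
3. Compare the peaks and then the declines. If the groups start together and the treated leaves stay higher, that points to slower epoxidation.
4. Use the scatter in your first samples to check that you have enough leaves to detect about ten percentage points.

The effect is modest and not widely replicated, so your leaves may differ. Before reporting its absence, confirm uptake by showing that your drug treatment prevents Fv/Fm recovery after severe light stress.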